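After a night in bafilomycin, a protein normally destroyed in lysosomes can be found sitting in the Golgi. The drug is meant to halt digestion, but its target pump acidifies both compartments, and it probably holds up the protein's departure. Lysosomal delivery is then underestimated.

Flower buds repeatedly given iodide to remove peroxide develop petals with a stronger superoxide signal. The reason is unknown, and either change might alter cell shape. These cases share a pattern: the tool changes more than the experimenter is counting.

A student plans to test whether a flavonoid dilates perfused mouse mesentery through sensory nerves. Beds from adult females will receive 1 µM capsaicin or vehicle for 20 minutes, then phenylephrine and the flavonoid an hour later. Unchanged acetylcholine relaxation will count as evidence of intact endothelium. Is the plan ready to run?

The design gives one target credit for a treatment's whole effect, including anything done to connected processes.

| Tool | Intended target | Also affected |
|---|---|---|
| Bafilomycin | Lysosomal digestion | Probably Golgi exit |
| Iodide | Peroxide | Superoxide |
| Capsaicin | Sensory nerves | Possibly endothelial nitric oxide (NO) |

If NO is lost and the flavonoid depends on it, the neural share will be overstated.

In male rat mesentery, capsaicin releases the peptide CGRP, which nearly abolishes stimulated NO within an hour, while prostanoids maintain acetylcholine relaxation. That evidence comes from one laboratory, and in mice it remains a suspicion, so add these checks, starting from the rat doses.

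- In companion beds, test 100 nM acetylcholine under 10 µM indomethacin and 70 mM KCl, after capsaicin or vehicle. Reduced relaxation with a preserved NO donor response would reveal the deficit.
- Repeat the flavonoid comparison at matched tone, with indomethacin and at least 45 minutes of 100 µM nitro-L-arginine. A remaining difference would support nerve involvement.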